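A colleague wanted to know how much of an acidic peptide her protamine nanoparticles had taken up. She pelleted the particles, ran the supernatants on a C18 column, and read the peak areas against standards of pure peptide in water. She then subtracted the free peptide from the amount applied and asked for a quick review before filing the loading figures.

The subtraction is sound, but the calibration needs checking. Without protamine, acidic peptide can linger in the HPLC and emerge in the next injection, even with a stronger gradient. Her standards may therefore lose more than her supernatants, understating loading. She should rerun with 75 µg/mL protamine added to every standard and particle-free supernatant, diluting all equally and confirming clear solutions and separate peaks. That level rests on one peptide on one system, so a protamine-only blank should follow the top standard. If peptide appears there, she should try adding more protamine.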